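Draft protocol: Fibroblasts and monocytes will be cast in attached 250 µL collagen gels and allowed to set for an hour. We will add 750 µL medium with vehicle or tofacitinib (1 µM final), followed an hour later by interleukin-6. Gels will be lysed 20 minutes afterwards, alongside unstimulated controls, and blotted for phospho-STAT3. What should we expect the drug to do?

Comments: An inhibitor given once at the start invites the question of whether it covers the event being measured. That becomes doubtful when a culture has days to develop between dose and response. Contraction of these gels is such a case: initial tofacitinib leaves it intact, while a dose at 24 h largely blocks it, a difference that remains unexplained.

This protocol has no such interval. You supply the stimulus yourself and collect a direct product of JAK activity 80 minutes after dosing, leaving no later stage to miss. Expect interleukin-6 to raise phospho-STAT3 and tofacitinib to suppress that rise strongly. Proceed as drafted.

1. Add drug or matched vehicle with the medium, and incubate for one hour.
2. Stimulate for 20 minutes.
3. Lyse on ice with phosphatase inhibitors.
4. Compare phospho-STAT3 relative to total STAT3 across the groups.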